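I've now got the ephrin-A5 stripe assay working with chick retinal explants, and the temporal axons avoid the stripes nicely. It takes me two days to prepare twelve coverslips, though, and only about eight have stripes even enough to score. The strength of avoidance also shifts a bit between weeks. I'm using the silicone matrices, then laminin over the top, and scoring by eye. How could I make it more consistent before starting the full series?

Uneven stripes usually come from poor sealing or trapped air, so I'd start with the matrices. Clean them straight after use, dry them thoroughly and lift dust off with tape. Seat each on dry, acid-washed glass, checking from underneath for complete contact, then fill slowly with degassed solution. Number the matrices, since a couple of worn ones may explain most failures. If glass stays troublesome, they often seal better on plastic dishes.

The weekly drift is most likely variation in active ephrin. Use single-use aliquots from one lot and, if it's an Fc fusion, fix the clustering ratio and time. Keep laminin equally constant, thawing it on ice, because more laminin can weaken avoidance. Take explants from the same retinal position at the same embryonic stage, as sensitivity is graded.

Include a fluorescent marker in the stripes and reject poor coverslips before plating. Preparing eighteen together should give twelve usable ones for little extra time. If stripe brightness is steady while avoidance shifts, suspect the tissue or laminin.

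Finally, score blinded images for the fraction of axon signal on ephrin stripes, relative to the area those stripes cover. Some weekly variation is normal, so run every condition alongside your standard temporal explants and Fc-only stripes each week, and treat week as a block in the analysis.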